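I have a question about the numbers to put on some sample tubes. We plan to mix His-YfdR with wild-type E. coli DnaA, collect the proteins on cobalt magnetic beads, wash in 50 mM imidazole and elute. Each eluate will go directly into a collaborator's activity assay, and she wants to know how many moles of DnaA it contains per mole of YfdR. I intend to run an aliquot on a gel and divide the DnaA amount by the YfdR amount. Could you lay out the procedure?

Your division is the right calculation. It causes trouble when the ratio is used to compare binding by DnaA variants: wild type raises His-YfdR recovery on cobalt beads and F46A does not, so the ratio obscures some of the gap in recovered prey. Your collaborator, however, is asking what is in the tube. Any additional YfdR really will enter her assay, whatever caused it to stay on the beads, and it belongs in the denominator.

1. Separate the eluate completely from the beads, mix it, and record its volume. Take the gel sample from the same material that she will receive.

2. Prepare dilution series of purified DnaA and His-YfdR of known concentration. Each protein needs its own curve because equal masses can stain differently.

3. Run the standards and two different volumes of eluate on one gel. Stain it and take an unsaturated image.

4. Measure the bands, removing the local gel background, and use only those that fall within the linear range of their standards.

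5. Convert each signal to pmol. If your standards are in nanograms, divide nanograms by molecular mass in kilodaltons, remembering to include the tag on YfdR.

6. Divide pmol by the microliters of eluate loaded to obtain each concentration in micromolar. Count all the DnaA, with no deduction for a bait-free tube, because DnaA that stuck to the beads and then eluted is also part of her sample.

7. Divide the DnaA concentration by the YfdR concentration. If, for example, 5 microliters contained 1 pmol of DnaA and 2 pmol of YfdR, the concentrations would be 0.2 and 0.4 micromolar, giving 0.5 mole of DnaA per mole of YfdR.

8. Average the values from the two loadings, and repeat the measurement for every eluate you send.

Label each tube with both concentrations and the DnaA-to-YfdR ratio, just as you intended.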